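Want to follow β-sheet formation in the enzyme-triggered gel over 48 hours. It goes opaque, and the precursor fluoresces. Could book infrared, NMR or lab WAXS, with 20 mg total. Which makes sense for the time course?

Book infrared. It follows β-sheet formation directly through the amide I band near 1615 to 1635 cm⁻¹, tolerates opacity and is unaffected by fluorescence.

I'd use a sealed, thermostatted CaF₂ cell with a 50 µm spacer and D₂O buffer, since H₂O absorbs over amide I. At 10 to 20 mg/mL, or your usual gelling concentration, a 50 µL run takes at most about 1 mg, leaving plenty for repeats. If the precursor is a TFA salt, freeze-dry it two or three times from 5 to 10 mM HCl, provided it tolerates acid, to remove the band at 1673 cm⁻¹.

Record buffer and precursor first, then add enzyme and load immediately. Collect 64 scans at 4 cm⁻¹ resolution every 5 minutes for two hours, then every 30 minutes, with a steady dry purge. Plot the β-sheet band area as a fraction of total amide I, and run enzyme-only and no-enzyme controls. Test gelation in a vial beforehand, because D₂O can shift the kinetics (pD is the meter reading plus 0.4).

If you must stay in H₂O, use sealed ATR, though it only samples gel at the crystal surface. Lab WAXS is best saved for checking the 4.7 Å spacing at the endpoint, as dilute gels need long exposures. Some peptide β-sheets pack in a way that gives no peak there, so its absence alone wouldn't overturn a clear infrared result. Solution NMR is better if you want enzymatic conversion rates, but the fibrils themselves are largely invisible to it.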